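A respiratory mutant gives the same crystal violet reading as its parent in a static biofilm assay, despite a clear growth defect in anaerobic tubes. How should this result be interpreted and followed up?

Most likely, the static assay never demanded the missing pathway. Plates incubated in air receive oxygen at the surface, and much of the stained biofilm forms at the meniscus. The result shows similar retained material under those conditions, but leaves a role in anaerobic biofilms open.

Three other explanations are worth checking:

- A heavy meniscus ring may hide a difference on the oxygen-poor bottom, since dissolving the stain sums both. Photograph stained wells from the side and below before adding solvent, and score each region separately. If the strains carry plasmids, include plasmid-free controls, as even an empty vector may thicken the ring.
- The endpoint may hide a difference, because the mutant caught up or the reading saturated. Sample at about 6, 12, 24 and 48 hours, and dilute eluates that exceed the reader's linear range.
- The mutant may make more matrix or attach better despite growing less. Crystal violet stains matrix and dead cells too, so count viable attached cells in parallel wells.

The most informative next experiment is to compare parent and mutant in aerobic and anaerobic plates, with and without the relevant electron acceptor. Use the medium that revealed the tube defect, deoxygenate it and the plates beforehand, and run three independent cultures from matched inocula. Record growth and staining separately, since ratios mislead when growth is poor. If you lack an anaerobic jar or chamber, put coupons in the sealed tubes.

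A defect appearing only anaerobically supports the oxygen explanation and should be confirmed by complementation. If biofilm falls in step with growth, the effect is probably just growth. If attachment stays equal throughout, including on the bottom, accept that the pathway is dispensable for it in this assay.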